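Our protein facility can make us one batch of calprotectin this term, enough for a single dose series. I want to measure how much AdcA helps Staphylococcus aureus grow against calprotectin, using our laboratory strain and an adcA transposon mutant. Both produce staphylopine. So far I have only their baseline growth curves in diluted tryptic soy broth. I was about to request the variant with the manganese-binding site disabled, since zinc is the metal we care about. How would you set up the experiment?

Request wild-type protein instead. Your variant leaves manganese and iron free, which appears to hamper zinc uptake through staphylopine and make cells rely more on AdcA. You could find a defect that native calprotectin never causes. The evidence is limited, so compare the proteins directly if you get another batch.

Keep background metals fixed, without excess manganese, and span no inhibition to strong inhibition of the parent. For each strain, calculate R as treated over untreated optical density after subtracting blanks. Report 1 − R(mutant)/R(parent) for every dose.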